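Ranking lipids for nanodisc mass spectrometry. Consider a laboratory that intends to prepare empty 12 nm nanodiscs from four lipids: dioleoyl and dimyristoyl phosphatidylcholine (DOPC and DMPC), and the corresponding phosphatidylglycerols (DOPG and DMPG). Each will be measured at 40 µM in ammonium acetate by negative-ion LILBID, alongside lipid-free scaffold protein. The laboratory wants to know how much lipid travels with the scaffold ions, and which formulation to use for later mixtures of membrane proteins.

A hasty ranking would make both phosphatidylglycerols the stickiest lipids, on account of their charge and hydrogen bonds. In fact, judged by peak width, DOPG and DOPC each leave about 20 lipids per scaffold monomer. DMPC behaves much like DOPC, whereas DMPG leaves roughly half as many. Headgroup and chains must therefore be chosen together. Moving to 8 nm discs removes a few more of either dimyristoyl lipid.

Why does DOPG hold on better than DMPG? The best guess is that its longer or more unsaturated chains help it stay attached.

To estimate the counts, first check disc homogeneity by size exclusion. Raise the laser energy until scaffold monomers with resolved lipid adducts appear, and keep that energy for every sample. Measure full widths at half maximum on a mass scale, then calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. This describes spread, so a mean requires the centroid shift as well.

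For crowded mixtures, the laboratory should choose DMPG and confirm that each protein keeps its activity and oligomeric state there.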